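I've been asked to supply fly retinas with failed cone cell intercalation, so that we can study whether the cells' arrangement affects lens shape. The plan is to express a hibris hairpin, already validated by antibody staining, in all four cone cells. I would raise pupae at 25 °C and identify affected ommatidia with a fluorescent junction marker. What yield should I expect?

A weak hairpin is the obvious fear, but the staining answers that. I'm less comfortable trying to derail a process by treating all its members identically. If it runs on contrasts between them, the contrast that matters may survive.

Cone cell junctions probably respond to relative adhesion, and knocking down Hibris across the quartet is known to do little. I should expect very few failures. We would have almost no material, and might wrongly decide that Hibris is irrelevant.

To disrupt intercalation, I need Hibris lost from particular cells while their neighbors keep it. I'll induce small, marked RNAi clones and look especially for knockdown in the anterior and posterior cells, budgeting for failure in at most about three in ten of those clusters. I'll log the surrounding pigment cells too, and calculate yield separately for each pattern, against unmarked and uniformly depleted clusters, before choosing which to use for lens measurements.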